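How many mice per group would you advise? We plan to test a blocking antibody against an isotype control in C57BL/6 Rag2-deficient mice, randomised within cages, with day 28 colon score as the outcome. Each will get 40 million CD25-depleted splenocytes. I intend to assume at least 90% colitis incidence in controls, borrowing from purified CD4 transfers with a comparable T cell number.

Your incidence figure comes from one ingredient used alone, and you are applying it to a large dose of a mixture. Other ingredients can bend a dose response, or even reverse it, when there are enough cells for their interactions to matter.

Purified CD4 cells cause colitis at 6 million. The same number within whole splenocytes arrives with B cells as well as residual CD25−Foxp3+ cells, and the three together regenerate regulatory T cells. Your controls may stay healthy, and then no sample size could reveal a benefit from the antibody.

Halve the inoculum before calculating power. Although the proportions are identical, 20 million depleted splenocytes produce disease where 40 million can prevent it. Verify by staining that each mouse gets about 3 million CD4+CD25− cells. The boundary is poorly mapped and may vary between facilities, so run a small untreated pilot at the lower dose. Then calculate your group size from the incidence and spread of its day 28 histology scores.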